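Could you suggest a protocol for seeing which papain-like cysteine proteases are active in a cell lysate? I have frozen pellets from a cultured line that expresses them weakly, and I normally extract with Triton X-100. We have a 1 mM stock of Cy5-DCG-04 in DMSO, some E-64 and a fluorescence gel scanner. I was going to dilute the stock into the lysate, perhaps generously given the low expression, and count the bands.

Add one step to your plan: turn the probe into its free acid before it meets the lysate. The standard compound has an ethyl ester next to the epoxide. That helps it enter cells, whose esterases then remove it, but a lysate may leave much of it intact. The ester can tag many unrelated proteins, so you could overcount proteases while missing the faint real ones. Being generous with it may make matters worse.

1. Just before the experiment, combine 1 µl of your stock, 8 µl of water and 1 µl of 100 mM NaOH. You now have 100 µM probe in 10 mM NaOH and 10% DMSO.
2. Leave this for one hour in the dark at room temperature. Keep to the time, because base can also attack the epoxide and the dye.
3. Meanwhile, set up paired 50 µl lysate samples in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Give one of each pair 10 µM E-64 for 30 minutes.
4. Add 0.5 µl of treated probe to each, making 1 µM. The hundredfold dilution leaves 0.1 mM NaOH, which the buffer absorbs.
5. Label for one hour at room temperature, away from light.
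6. Heat in reducing SDS sample buffer, run the gel and scan for Cy5.
7. Count only the bands that E-64 suppresses.

The support for this treatment is qualitative, and individual proteases may prefer different forms. On your first gel, include untreated probe with and without E-64, using the same amount of protein. You are looking for the competed bands to persist with the acid while the others fade. If the competed bands are weak, try several labelling times and take the best ratio of signal to background. If they vanish, check the treated probe by mass spectrometry, where it should be 28 Da lighter.

Keep the original ester for any work on intact cells.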